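Someone calibrating a voltage-sensitive dye with potassium steps would naturally assume that published ion permeabilities will do for calculating each step's voltage. If the sodium and chloride values are too high, however, the calculated range shrinks. The curve fits smoothly, the dye seems too sensitive, and later voltage changes are underestimated.

A crystallographer modelling a partly reacted crystal may likewise borrow the product's pose from a crystal soaked in product. Freshly formed product can sit differently, leaving unexplained density that a supposed reaction intermediate fits nicely. In both cases, a mistake in the imposed part of a model resurfaces as a finding.

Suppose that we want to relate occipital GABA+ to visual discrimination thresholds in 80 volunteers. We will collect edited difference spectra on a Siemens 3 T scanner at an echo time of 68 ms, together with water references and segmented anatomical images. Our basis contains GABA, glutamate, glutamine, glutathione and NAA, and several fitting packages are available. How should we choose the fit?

Here the imposed part is the list of permitted signals, and anything missing from it may be assigned to something listed. Macromolecules, about half the 3.0 ppm peak, are missing, as is a feature of uncertain origin at 3.2 ppm. A loosely constrained GABA component probably widens over both, tidying the residual as the false intermediate tidies the map. GABA+ would then read high, and a real link with perception could be lost.

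A constrained fit with obvious residual peaks can follow individual differences better than a clean one, so choose as follows.

1. Overlay the group-mean data, components, baseline and residual. Distrust components reaching across 3.2 ppm and baselines rising beneath 3.0 ppm.
2. Refit with a stiff baseline and a macromolecule Gaussian at 3.0 ppm, 14 Hz wide at half maximum and scaled to two protons. Sum it with GABA, and inspect both for spreading.
3. Rank-correlate each method's water-referenced estimates, without tissue correction, against grey matter fraction, since grey matter is richer in GABA.
4. Bootstrap subjects, and distrust a clearly weaker method however small its residual.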